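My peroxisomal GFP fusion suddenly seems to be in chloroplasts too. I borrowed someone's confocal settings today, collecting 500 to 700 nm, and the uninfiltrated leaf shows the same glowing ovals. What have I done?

You've just collected chlorophyll autofluorescence in your GFP channel. Chlorophyll is excited by the 488 nm laser and emits strongly from about 650 nm upward, peaking near 680 nm, so a window of 500 to 700 nm takes in plenty of it. The same ovals in the uninfiltrated leaf confirm this, and there's no reason to think your fusion has moved.

Narrow the GFP window to about 500 to 530 nm, and give chlorophyll its own channel at about 650 to 720 nm. Check the borrowed laser power and gain too, and set the pinhole to one Airy unit. Adjust on your expressing leaf until the peroxisomes are just below saturation, then image the uninfiltrated leaf without changing anything. Its chloroplasts should now be dark or nearly so in the GFP channel.

Your peroxisomes should appear as small, often moving dots about a micrometer across. They commonly sit right against chloroplasts, so judge any apparent overlap in single optical sections, as projections can superimpose them.

Retake today's images, because the two signals can't be reliably separated once they're recorded in one channel. Save the corrected settings under your own name, or reload them from one of your older image files, which most confocal software allows.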